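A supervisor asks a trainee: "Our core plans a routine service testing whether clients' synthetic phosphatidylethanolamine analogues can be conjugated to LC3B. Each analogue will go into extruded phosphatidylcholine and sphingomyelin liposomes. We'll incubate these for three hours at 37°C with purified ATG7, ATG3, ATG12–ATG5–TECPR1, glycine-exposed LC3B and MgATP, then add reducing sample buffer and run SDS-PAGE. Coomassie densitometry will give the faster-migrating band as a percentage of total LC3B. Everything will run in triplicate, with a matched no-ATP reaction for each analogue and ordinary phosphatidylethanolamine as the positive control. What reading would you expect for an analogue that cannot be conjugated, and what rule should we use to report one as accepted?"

The tempting answer is zero, with acceptance for any signal reproducibly above the no-ATP lane. That assumes that faster migration means lipid attachment, that the attached lipid is the analogue, and that omitting ATP removes only conjugation.

Conjugation to the carrier lipids is a minor concern, since phosphatidylcholine and sphingomyelin lack a primary amine, and synthetic stocks should contain little phosphatidylethanolamine. Thioesters with ATG7 or ATG3 migrate much more slowly and are largely cleaved by reducing sample buffer. Neither is likely to explain a substantial fast band.

The weaker assumption is that only lipidation can speed up LC3B. Sphingomyelin recruits TECPR1 whether or not the analogue is usable, so the enzymes can spend three hours activating LC3B with no productive acceptor. Hydrolysis would simply regenerate the starting protein. However, activated LC3B might persist as an adenylate, react with a buffer nucleophile, or be attacked by one of its own lysines. That last reaction would give a cyclized protein, resistant to reduction and compact enough to run faster. Such products could be most abundant precisely when no lipid competes for the activated glycine. Whether they form appreciably here is unknown, but all require ATP, so the no-ATP lane would be clean and the triplicates would agree. The positive control would not expose them either.

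An unusable analogue therefore gives zero true conjugate, but its gel reading cannot be assumed to be zero or predicted numerically. The background must be measured in a complete reaction, including ATP, with analogue-free phosphatidylcholine and sphingomyelin liposomes. Because an analogue could itself alter enzyme recruitment and side reactions, exceeding that blank identifies only a candidate.

As planned, the service risks reporting false acceptances. An analogue should be reported as accepted only when its band exceeds this blank beyond replicate scatter and intact-protein mass spectrometry shows LC3B plus the analogue, minus water.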